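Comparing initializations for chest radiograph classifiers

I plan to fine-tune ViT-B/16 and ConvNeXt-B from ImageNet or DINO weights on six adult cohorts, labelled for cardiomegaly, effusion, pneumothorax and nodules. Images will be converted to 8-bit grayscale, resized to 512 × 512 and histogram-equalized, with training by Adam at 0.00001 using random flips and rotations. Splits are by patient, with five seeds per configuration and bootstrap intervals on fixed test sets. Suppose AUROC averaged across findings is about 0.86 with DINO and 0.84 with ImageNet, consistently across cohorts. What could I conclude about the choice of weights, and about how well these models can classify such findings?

A chest radiograph spans roughly 35 to 40 cm, so at 512 × 512 each pixel covers about 0.7 to 0.8 mm. Resizing averages away detail finer than this while preserving larger shapes and density differences. Cardiomegaly and most effusions extend over centimetres, a 10 mm nodule is still about 13 pixels across, and a sizeable pneumothorax leaves a lucent region without lung markings as well as a pleural line.

Could the lost detail be holding the scores well below what these models can reach? For that to happen, a large share of positive cases would have to be recognizable only from features around a millimetre or smaller. Some faint pleural lines and tiny nodules fit that description, but they are a minority within two of your four findings, and nodules are often difficult because of low contrast and overlapping anatomy, which extra pixels do not remove. As a rough illustration, gaining 0.02 on both findings would raise the four-finding average by only 0.01. Both initializations also receive identical images, so the comparison is fair.

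You could therefore conclude that DINO weights are the better starting point for these architectures under your training recipe, by about 0.02 AUROC. Patient-level splits prevent the same person from appearing in training and testing, and agreement across six cohorts makes a chance advantage unlikely. Report the paired bootstrap interval for the difference, together with the spread across seeds and the values for each finding.

You could also take 0.84 to 0.86 as a reasonable measure of how well these models classify such findings against the labels in these adult cohorts. That is good discrimination: averaged over findings, the DINO models rank a randomly chosen positive image above a randomly chosen negative one about 86% of the time.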